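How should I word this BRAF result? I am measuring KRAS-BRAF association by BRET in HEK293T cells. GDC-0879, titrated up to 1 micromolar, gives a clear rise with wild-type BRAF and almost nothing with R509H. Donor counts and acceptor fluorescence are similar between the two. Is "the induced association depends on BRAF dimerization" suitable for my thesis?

Not yet, because R509H also weakens binding of type I inhibitors such as yours, by roughly severalfold. Your mutant may simply carry less drug. Measure GDC-0879 binding to both purified kinase domains by tracer displacement, using each protein's own tracer Kd in Ki = IC50 / (1 + [tracer]/tracer Kd). A type II compound cannot stand in, since its binding may be spared. If affinity drops, titrate higher and verify comparable occupancy in cells. Claim dependence only if the response stays absent with drug bound and dimers shown to be gone.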